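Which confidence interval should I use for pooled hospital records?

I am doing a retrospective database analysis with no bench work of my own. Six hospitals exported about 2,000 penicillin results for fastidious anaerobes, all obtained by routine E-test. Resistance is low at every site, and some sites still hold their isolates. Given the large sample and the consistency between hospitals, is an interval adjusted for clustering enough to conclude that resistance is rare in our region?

No interval can settle that, because all six hospitals share a method that tends to underread penicillin MICs in these organisms. Pooling improves precision while preserving the bias. Something like half the resistance could be missing, though that figure is too weakly supported to use as a multiplier.

Ask a laboratory to run agar dilution on a random sample of the strip-susceptible isolates and to confirm the resistant ones. Estimate prevalence as p + (1 − p)q, with p the confirmed strip-resistant fraction and q the resistant share of that susceptible sample. Otherwise, present your rate as unconfirmed and probably too low.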